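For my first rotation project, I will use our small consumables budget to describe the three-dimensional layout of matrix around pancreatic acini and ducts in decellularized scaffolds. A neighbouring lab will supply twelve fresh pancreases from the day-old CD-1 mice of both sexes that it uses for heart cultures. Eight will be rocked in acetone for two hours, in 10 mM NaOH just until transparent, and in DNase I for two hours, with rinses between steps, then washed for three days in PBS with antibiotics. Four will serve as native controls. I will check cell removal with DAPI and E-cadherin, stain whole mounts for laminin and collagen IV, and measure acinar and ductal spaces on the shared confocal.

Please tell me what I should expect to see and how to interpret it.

Expect very small, soft, nearly invisible remnants, and possibly fragments. A day-old mouse pancreas has little fibrillar collagen, and its acini are wrapped in thin basement membranes held in shape largely by the cells inside. Once those cells dissolve, the membranes may fold together or tear during rocking and three days of washing. Acetone shrinkage and alkaline swelling add further distortion. I think loss of geometry is likely, although I cannot say whether the organs will actually fall apart.

Your checks could look excellent despite this. Absent DAPI and E-cadherin support cell removal, and bright laminin and collagen IV show that those proteins remain, but a collapsed scaffold would pass both tests. Preserved architecture would appear as clusters of rounded, open baskets joined to branching tubes. Flattened sheets, slits and dense bright tangles would suggest collapse, while large cavities could be torn neighbouring acini. Even an intact basket outlines the whole former acinus, so it should be compared with the native basement membrane outline rather than the lumen.

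Mixed sexes should matter little at this age, and tissue this small is favourable for reagent penetration. Residual digestive enzymes could contribute to damage, but they are mostly stored as inactive precursors, making weak mechanical support my larger concern.

Make the fixed native whole mounts, stained for laminin and collagen IV, your primary description of the layout, since they show the matrix in place. Then decellularize just two pancreases before committing the other six, comparing their basket diameters and depths with the native ones. Continue if they agree within the variation among native animals. If they collapse, use the remaining tissue intact and report the distortion as an effect of processing.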